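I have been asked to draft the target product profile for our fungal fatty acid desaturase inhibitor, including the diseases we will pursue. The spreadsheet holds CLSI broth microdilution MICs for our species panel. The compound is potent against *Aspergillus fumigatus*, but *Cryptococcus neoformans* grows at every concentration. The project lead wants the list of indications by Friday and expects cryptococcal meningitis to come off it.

I cannot strike that indication yet. Those plates sat in air, while tissue holds about 5% CO2, which alters cryptococcal membranes and can reveal activity in such inhibitors. The evidence is thin, so ours needs its own measurement.

I will request twin plates from one inoculum, one in air and one in 5% CO2, both at 35°C for 72 hours, each read against its own growth control. If the CO2 MIC approaches our *Aspergillus* value, the indication stays under consideration. If both plates show no activity, it moves down. Meanwhile, I will mark it unresolved.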